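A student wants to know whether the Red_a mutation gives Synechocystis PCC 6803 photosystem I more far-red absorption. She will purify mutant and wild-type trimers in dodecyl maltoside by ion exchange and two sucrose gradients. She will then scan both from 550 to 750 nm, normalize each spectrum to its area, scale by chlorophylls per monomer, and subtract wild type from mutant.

**When does loosely bound carotenoid mislead such comparisons?**

It misleads at 350–520 nm, where unequal amounts surviving purification mimic a mutation effect. Interpreting that region calls for another sucrose gradient.

**Does that affect her measurement?**

No. Her scan and normalization start at 550 nm, beyond the affected region. Whether loose carotenoid differs by chance or by strain, it does not absorb in chlorophyll's red band.

**How should she proceed?**

She should use the two-gradient samples as planned and read a positive far-red difference as increased chlorophyll absorption there in the mutant.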